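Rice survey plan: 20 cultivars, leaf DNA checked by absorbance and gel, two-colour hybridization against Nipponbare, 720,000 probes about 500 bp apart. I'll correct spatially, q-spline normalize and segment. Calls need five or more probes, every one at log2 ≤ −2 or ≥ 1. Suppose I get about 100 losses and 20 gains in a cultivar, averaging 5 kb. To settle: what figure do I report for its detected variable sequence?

Your total comes from 120 segments averaging 5 kb, so the question is whether those segments are real and what their lengths represent.

Starting at labelling and hybridization, dye bias or noise could push neighbouring probes over a threshold. Your rule is demanding, though, since every one of at least five probes must show a fourfold loss or twofold gain. Even if 1% of probes crossed a threshold by chance, independent errors would give roughly 720,000 × 0.01⁵ runs, far below one per array. Correlated errors matter more, but spatial correction and q-spline normalization address the main sources. Residual GC-related waves are usually much smaller than these cutoffs. It would take dozens of false calls to shift your total materially, which is unlikely.

Next, a cultivar's DNA can fail to bind because it is highly diverged rather than absent. Ordinary scattered SNPs will rarely suppress five consecutive probes fourfold, and a stretch diverged enough to do so is still variable sequence, although you shouldn't call every loss a proven deletion.

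Some variation gets left behind. Sequence absent from Nipponbare has no probes, events shorter than about 2–2.5 kb cannot meet the rule, and the strict thresholds will miss or trim others. Gains also count the reference span affected, regardless of how many extra copies exist. These limits make the result conservative as a measure of all variation, but you are asking for what was detected.

Report about 0.6 Mb of detected variable sequence for that cultivar, comprising roughly 0.5 Mb of losses and 0.1 Mb of gains if both classes average 5 kb. That is about 0.17% of the roughly 360 Mb spanned by the array, or about 0.15% of the genome. Use the summed non-overlapping segment lengths for the final figure, and state that it is relative to Nipponbare under your calling criteria.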